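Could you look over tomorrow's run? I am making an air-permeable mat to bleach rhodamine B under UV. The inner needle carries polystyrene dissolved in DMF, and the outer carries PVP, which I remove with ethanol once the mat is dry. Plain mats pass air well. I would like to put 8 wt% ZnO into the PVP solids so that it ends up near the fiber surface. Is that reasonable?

Go ahead and disperse the ZnO in your PVP solution. Shell particles threaten airflow when they surround a liquid core that still has to cure, as silicone does, because those fibers can fuse when the shell is removed. Your polystyrene hardens simply by losing solvent, so that concern gives you no reason to add a separate grafting stage.

Sonicate the dispersion, spin, dry thoroughly and rinse as you normally do. Measure how much ZnO survives, since some will leave with the PVP, then compare airflow and bleaching with a plain mat given the same UV exposure.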